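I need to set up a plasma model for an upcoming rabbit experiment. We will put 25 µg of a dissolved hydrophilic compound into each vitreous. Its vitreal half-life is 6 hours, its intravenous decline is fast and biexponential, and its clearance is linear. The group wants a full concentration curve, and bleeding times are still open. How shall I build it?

My inputs describe how one space empties and how another clears, but nothing describes the handover. An unseen store between them would release its contents gradually without showing up in either measurement.

Wiring vitreous straight to plasma could therefore make my peak hours too early and about twice too high, with too little drug the next day. Some intravitreal drugs behave as though they cross a stage nearly as slow as vitreal elimination. Results elsewhere are mixed, so I must check ours.

I will start with 50 µg and build two versions, one direct and one with a transit compartment, both with central and peripheral compartments. For planning, I will try transit half-lives of 2, 6 and 18 hours. Bleeds should run densely from the first half-hour through 18 hours, then out to 36. I will freeze the vitreal and intravenous rates, fit the transit rate to that plasma series, and keep the extra compartment if the rise, peak and tail require it.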